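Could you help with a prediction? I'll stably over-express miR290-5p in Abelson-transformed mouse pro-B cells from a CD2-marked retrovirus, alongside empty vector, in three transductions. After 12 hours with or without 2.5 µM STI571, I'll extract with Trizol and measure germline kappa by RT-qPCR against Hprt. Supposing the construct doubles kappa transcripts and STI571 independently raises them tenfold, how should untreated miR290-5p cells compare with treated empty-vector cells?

Start by setting untreated empty-vector cells to 1, with germline kappa normalised to Hprt. On your assumptions, the construct alone takes that to 2, and STI571 alone takes it to 10. If the two effects are independent and multiply, cells receiving both would reach about 20. The comparison you want is between the two single interventions, so it does not depend on how they combine.

Retroviral expression can drive a microRNA above its natural level and make it repress transcripts that it would normally leave alone. That would matter if you used the doubling to claim that endogenous miR290-5p regulates kappa during development. Here, however, you are predicting what cells carrying this construct will contain, and you have already specified its effect. A doubling produces the same qPCR result whether it arises through natural targets or additional ones, so this possibility does not alter the prediction.

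The empty vector accounts for transduction and CD2 expression, and both groups undergo the same extraction and normalisation. With amplification close to 100% efficiency, untreated miR290-5p cells should have a kappa-minus-Hprt Ct difference about one cycle smaller than the untreated empty-vector baseline. For treated empty-vector cells, it should be about 3.3 cycles smaller. The resulting gap of about 2.3 cycles is well above ordinary technical scatter of a few tenths of a cycle, and should be evident across three transductions even if expression varies somewhat among them.

Untreated miR290-5p cells should therefore contain about one fifth as much germline kappa transcript as STI571-treated empty-vector cells, at twice baseline compared with ten times baseline.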